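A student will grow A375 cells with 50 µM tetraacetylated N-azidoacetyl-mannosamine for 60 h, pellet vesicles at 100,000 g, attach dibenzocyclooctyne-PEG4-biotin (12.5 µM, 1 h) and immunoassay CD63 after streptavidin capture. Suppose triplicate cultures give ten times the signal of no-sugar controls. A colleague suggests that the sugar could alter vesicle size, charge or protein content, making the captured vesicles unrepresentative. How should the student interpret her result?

Let's draw the two tubes and ask what differs. Both contain pelleted vesicles, both receive the cyclooctyne-biotin, and both go through streptavidin capture and CD63 detection. Nonspecific sticking, including the reagent's slow reaction with thiols, should therefore appear in both. The intended difference is that only one has azides on its glycans.

Now we add the colleague's point. Feeding 50 µM sugar for 60 hours could change cell metabolism, vesicle output or CD63 content, so the backgrounds need not cancel exactly. But to explain the result without azide-dependent capture, we would need about ten times more CD63-bearing material, or ten times more stickiness. Modest changes are plausible at this commonly used dose, whereas tenfold is unlikely. The modification puts a small, uncharged azide on sialic acid and retains its carboxylate, so we have little reason to expect a large change in charge or size. Measuring total CD63 in the two inputs would refine the ratio.

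We might also ask whether leftover biotin reagent competes for streptavidin. It can, so free reagent should be removed before capture, but competition would reduce specific signal. It would not create a tenfold advantage for the sugar-fed sample.

So we can read the result as good evidence that the cells incorporated the sugar into released material that can be biotinylated and captured along with CD63, most plausibly CD63-positive extracellular vesicles. The colleague's concern does not overturn that. Tenfold is a signal-to-background ratio, so it does not tell us what fraction of vesicles was labelled or whether they represent the whole population. If she later wants to use them as stand-ins for untreated vesicles, she should compare size, charge and protein content then, but her labelling and capture conclusion stands.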